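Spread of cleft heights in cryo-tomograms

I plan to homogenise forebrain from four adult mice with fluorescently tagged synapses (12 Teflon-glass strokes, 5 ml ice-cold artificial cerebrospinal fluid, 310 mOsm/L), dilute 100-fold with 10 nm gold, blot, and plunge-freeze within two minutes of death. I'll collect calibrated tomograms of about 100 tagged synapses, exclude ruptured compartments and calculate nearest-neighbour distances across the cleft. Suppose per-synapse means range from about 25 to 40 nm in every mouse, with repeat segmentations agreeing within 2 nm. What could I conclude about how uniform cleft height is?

You could conclude that cleft height is not uniform across these tagged synapses. Mean height varies by about 15 nm, or 1.6-fold from the narrowest to the widest, so a single value would describe the population poorly.

The spread is much larger than the measurement uncertainty. Repeat segmentations agree within 2 nm, which is only a small part of the range, and the tomograms are calibrated. The same range also appears within every mouse, so it cannot come from pooling animals with different averages or from one unusual preparation.

It is reasonable to ask whether homogenising and blotting could stretch some clefts and squeeze others. To create this spread from a uniform starting height, they would have to change individual clefts by roughly a quarter in either direction and leave them that way at freezing. That is unlikely here. The two membranes are joined across the cleft by many adhesion complexes, which set their spacing and are the reason the junction survives homogenisation. Shear tends to tear the thin axon and spine neck instead, and you exclude ruptured compartments. Blotting can flatten the large, soft compartments on either side, but these should yield much more readily than the narrow, protein-bridged junction. The buffer is approximately isotonic, and there is no fixation or dehydration to cause shrinkage. Small shifts from handling remain possible, but they are a poor explanation for a 15 nm range.

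Report the distribution of per-synapse means for each mouse, with the 2 nm repeatability alongside it. Those means describe differences between synapses, while the distances within each cleft tell you separately how even a single cleft is. Your result would be that tagged forebrain synapses, freshly isolated and frozen without fixation, have mean cleft heights ranging from about 25 to 40 nm.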